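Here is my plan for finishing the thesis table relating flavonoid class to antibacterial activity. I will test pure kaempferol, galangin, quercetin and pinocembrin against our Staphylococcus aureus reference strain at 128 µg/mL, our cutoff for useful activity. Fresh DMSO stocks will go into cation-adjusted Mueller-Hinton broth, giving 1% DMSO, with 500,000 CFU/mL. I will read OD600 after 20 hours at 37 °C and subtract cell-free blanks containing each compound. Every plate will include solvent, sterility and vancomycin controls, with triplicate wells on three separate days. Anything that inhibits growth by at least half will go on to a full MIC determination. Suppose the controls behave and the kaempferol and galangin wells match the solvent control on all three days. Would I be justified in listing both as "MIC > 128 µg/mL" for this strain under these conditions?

An entry of "MIC > 128 µg/mL" says that no concentration up to 128 prevents growth. One concentration can usually stand in for those below it, but a small amount of experimental data on flavonols suggests that this shortcut can fail. Kaempferol and galangin sometimes inhibit S. aureus only within a narrow window, with growth returning at just two to four times the effective concentration. Nobody is sure why, and not every laboratory finds such a window, so it needs checking in your strain.

Would your design reveal one? The blanks, controls and repeats would establish that growth at 128 is real, but would say nothing about 32. You could report only that there was no inhibition at 128 µg/mL after 20 hours, with the MIC undetermined.

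I would replace the single concentration with twofold dilutions from 128 down to 2 µg/mL for all four compounds, each in 1% DMSO with its own cell-free blank. Read every well separately. If all grow, your proposed entry is justified. Otherwise, list the lowest concentration that reproducibly prevents growth as the MIC, and note beside it any higher concentrations at which growth returns.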